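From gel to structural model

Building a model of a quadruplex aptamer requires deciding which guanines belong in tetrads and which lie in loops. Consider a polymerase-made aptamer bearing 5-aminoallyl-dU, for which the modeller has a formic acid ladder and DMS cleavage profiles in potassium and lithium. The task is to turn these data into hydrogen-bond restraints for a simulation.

Assign ladder bands to A, G and aminoallyl-dU, and DMS bands to G and aminoallyl-dU, before writing any restraints. Unlike thymine, the modified residue yields a fragment in both reactions after piperidine treatment. Treating it as a gap attaches protection values to the wrong guanines, and the simulation then enforces the wrong tetrads. Identify modified positions from the sequence, set their bands aside, and take tetrad candidates only from guanines protected in potassium. Because this behaviour rests on little evidence, check uncertain positions against a thymine-containing copy, which should lack those bands.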